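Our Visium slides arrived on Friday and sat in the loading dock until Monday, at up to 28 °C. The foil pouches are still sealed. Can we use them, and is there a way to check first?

They're very likely fine if they're standard Visium slides, either the original or the standard CytAssist version. Those are stored at room temperature, and I wouldn't expect a weekend at up to 28 °C in sealed foil to harm them. Visium HD slides are the exception, as they need frozen storage, so read the temperature on the label. If yours should have stayed frozen, put them at that temperature now and ask 10x for advice or replacement before using them.

There's no practical way to test the capture probes without using up a capture area. Check that the pouches are intact and in date, then look for moisture, residue or scratches when you open one for use. Sending 10x support the lot number and temperature history costs nothing and documents the delay if you need to claim later.

If your samples are irreplaceable, run the first slide with tissue that has worked before. The qPCR and cDNA or library trace will reveal a major failure before you pay for sequencing, although a subtle loss of sensitivity only shows in the data. For routine samples, I'd just go ahead.

Do check whether reagents came in the same delivery. Enzymes and probes shipped on dry ice are much more vulnerable, so if the ice had gone and they were warm, ask for replacements.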